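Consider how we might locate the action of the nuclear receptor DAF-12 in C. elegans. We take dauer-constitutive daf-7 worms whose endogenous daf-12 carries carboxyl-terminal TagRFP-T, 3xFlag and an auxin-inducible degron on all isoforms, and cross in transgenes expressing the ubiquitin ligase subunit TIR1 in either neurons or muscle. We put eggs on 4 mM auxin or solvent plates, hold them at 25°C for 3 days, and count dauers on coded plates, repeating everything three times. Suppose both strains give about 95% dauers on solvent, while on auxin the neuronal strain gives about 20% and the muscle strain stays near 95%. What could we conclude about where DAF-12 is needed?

We first ask whether the tagged receptor still works, since a bulky carboxyl-terminal addition could weaken DAF-12 and reduce dauer formation without any degradation. The solvent plates settle this. Dauer formation in daf-7 worms requires DAF-12, and both strains give about 95% dauers with the tag in place, so the receptor is active enough for this assay. Both strains also carry the same tagged allele, so the tag cannot explain why only one responds to auxin.

We next compare the auxin plates. The muscle strain stays near 95%, which shows that 4 mM auxin does not itself prevent dauer formation. The fall to about 20% therefore reflects degradation directed by neuronal TIR1. The remaining dauers could arise from incomplete depletion or from DAF-12 acting elsewhere, and we have not tested whether neuronal activity alone is sufficient.

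We conclude that DAF-12 is needed in neurons for efficient dauer formation in daf-7 worms, while muscle DAF-12 appears dispensable, provided that loss of the red signal confirms its depletion there.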